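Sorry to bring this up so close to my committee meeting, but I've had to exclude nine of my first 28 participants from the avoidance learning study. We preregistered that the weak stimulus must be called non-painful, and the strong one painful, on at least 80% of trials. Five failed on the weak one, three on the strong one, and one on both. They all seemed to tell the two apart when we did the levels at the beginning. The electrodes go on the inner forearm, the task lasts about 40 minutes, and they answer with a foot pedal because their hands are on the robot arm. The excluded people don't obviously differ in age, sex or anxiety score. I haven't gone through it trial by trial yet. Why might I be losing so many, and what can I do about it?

My best bet is that your levels sit too close to pain threshold, so modest drift pushes them across. People can tell two stimuli apart yet call both painful.

Plot each person's answers by trial. Errors from the start suggest calibration, so widen the gap and require nine of ten correct labels per level, in random order, before starting. If people set their own levels, the weak one may hurt once it arrives unpredictably, so set it lower and let the computer deliver that check. Gradual change suggests sensitisation or habituation, so recheck levels between blocks. Sudden jumps suggest electrode movement, so tape down the leads and calibrate while they move the robot. Nearly reversed answers suggest pedal confusion, especially in the person who failed both, so add practice and on-screen labels.

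Bring those plots to your committee, amend the preregistration before continuing, and report results with and without exclusions. If losses persist, recruit about 1.5 times your target.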